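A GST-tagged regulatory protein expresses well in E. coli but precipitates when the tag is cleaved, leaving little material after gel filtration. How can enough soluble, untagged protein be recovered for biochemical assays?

GST is probably keeping a marginally soluble protein in solution, so start by cleaving under gentler conditions. Keep the protein below about 1 mg/mL and digest overnight at 4 °C in 50 mM HEPES or Tris, 300 to 500 mM NaCl, 10% glycerol and 1 mM TCEP, at least one pH unit from the untagged protein's pI. TEV and 3C proteases both work in the cold.

Screen 50 µL digests first, varying pH, salt and additives such as 50 mM arginine plus glutamate, a mild detergent, or any known ligand or metal. Spin hard and compare supernatant and pellet by SDS-PAGE, which will also reveal unwanted cleavage. Use the best buffer for gel filtration too, and concentrate only as far as the assay requires.

Also run the uncleaved fusion over gel filtration. If it elutes in the void, it was already aggregated and cleavage buffers are unlikely to rescue it. Express at 16 to 18 °C with about 0.1 mM IPTG, revisit the construct boundaries using a structure prediction, or switch to His-SUMO or MBP. Regulatory proteins often have an exposed binding surface, so coexpressing the partner can be the best fix.

If the untagged protein remains intractable, use an uncleaved MBP fusion with an MBP-only control. Unlike GST, MBP does not dimerize and inflate apparent affinities.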